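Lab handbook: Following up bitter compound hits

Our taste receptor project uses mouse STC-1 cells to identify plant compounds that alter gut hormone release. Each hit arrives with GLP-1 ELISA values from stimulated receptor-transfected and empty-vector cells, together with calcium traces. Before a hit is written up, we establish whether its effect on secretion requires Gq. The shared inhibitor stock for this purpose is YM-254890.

These data come from adding a compound on top of a secretory stimulus, often forskolin/IBMX, so each value reflects both. In GLUTag cells, YM lowers the forskolin/IBMX response itself, even at 100 nM, which can fake Gq dependence or mask a rescue. That finding comes from a single line, so check it in STC-1 cells.

1. Select a stimulus that YM spares, because everything else depends on this. Test candidates with and without YM and with no hit present. Begin with 300 nM PMA, which activates protein kinase C downstream of Gq and is unaffected in GLUTag cells. Keep 50 mM KCl as a less established reserve.

2. Titrate YM against the hit's calcium signal, beginning near 100 nM with 15–30 minutes of pretreatment. Take the lowest dose that blocks almost fully. Responses to 15 mM KCl should survive, showing that the cells can still signal.

3. Run basal, stimulus, and stimulus-plus-hit wells with vehicle or YM in both transfections. Read the stimulus-only wells first, since they validate the plate at your final dose.

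4. Make sure that the hit still acts. PMA can leave agonist inhibition modest and erase constitutive inhibition. Try KCl if necessary. Conclusions that rely on a suppressed forskolin/IBMX response remain provisional until confirmed genetically.

5. Compute 100 × (stimulus plus hit / stimulus alone − 1) separately for vehicle and YM, so that each has its own reference. Across independent experiments, a shrinking effect supports Gq, while a steady one despite verified blockade counts against it. Examine raw values too, because ratios cannot repair heavy suppression.

6. Test Gi/o with 100 ng/mL pertussis toxin overnight, using 1 µM somatostatin inhibition as the positive control. Forskolin/IBMX is acceptable here once you confirm that it is spared. Always measure hormone, because calcium and cAMP can rise while release falls.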